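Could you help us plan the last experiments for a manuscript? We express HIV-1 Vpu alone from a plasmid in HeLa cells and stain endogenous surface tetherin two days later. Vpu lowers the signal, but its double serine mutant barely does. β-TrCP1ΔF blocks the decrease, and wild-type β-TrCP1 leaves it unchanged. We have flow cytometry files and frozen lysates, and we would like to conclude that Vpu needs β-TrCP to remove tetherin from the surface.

Put your effort into a double knockout. The serine substitutions and ΔF disable the same docking motif, potentially excluding other partners, so even with your inert control they establish only motif dependence.

1. Knock out β-TrCP1 and β-TrCP2, verify their loss, and prepare a β-TrCP2 add-back.
2. Confirm that Vpu-driven degradation of coexpressed CD4 fails in the knockout.
3. Express empty vector, Vpu or the serine mutant in parental, knockout and add-back cells.
4. Divide tetherin staining by the empty-vector value within each background, because losing β-TrCP can raise the baseline. Blot total tetherin separately.

If Vpu falls to the mutant's activity and add-back rescues it, you can claim that motif-dependent downregulation needs β-TrCP in your cells. If Vpu still beats the mutant, that supports a ligase-independent contribution.

Should you try siRNA first, describe any surviving activity as "persists after knockdown." Vpu's activity against tetherin can survive siRNA, yet knockout can remove nearly all of its motif-dependent part. Laboratories disagree for unexplained reasons, so your HeLa stock needs its own test.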